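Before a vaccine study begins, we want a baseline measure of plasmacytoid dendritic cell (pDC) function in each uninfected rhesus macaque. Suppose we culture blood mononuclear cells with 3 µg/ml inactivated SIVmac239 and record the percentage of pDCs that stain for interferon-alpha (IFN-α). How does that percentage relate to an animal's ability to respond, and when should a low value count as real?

Start with one cell. Let it make IFN-α at a rate r(t), with stimulation at time zero. Brefeldin A stops secretion at time b, and staining takes place at time T. Ignoring degradation and the small amount already in transit, the stored cytokine is the area under r(t) from b to T. The cell scores positive if that amount exceeds the detection threshold.

Cytokine secreted before b therefore contributes nothing. Waiting for the response to build is harmless only if enough production remains afterwards. We don't know r(t) directly, but IFN-α mRNA in macaque cultures is up several hundredfold at 2 hours, peaks around 4 hours and remains elevated. Anecdotally, blocking at 2 to 4 hours detects more responding pDCs than blocking later.

The rate also depends on the state of the cells at time zero. A few hours' processing delay seems to weaken sooty mangabey pDCs greatly. That too is unverified and may not extend to macaques, but prompt handling is cheap. These considerations give the procedure.

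1. Isolate and stimulate promptly, keeping the interval equal across animals and visits.

2. Add 10 µg/ml brefeldin A at about 2 hours, and stain at 18 hours with unstimulated controls. Expect about two-thirds of pDCs to be positive, and a little over half in a positive control given 10 µM CL097.

3. If values are low, run an mRNA time course, which tests induction but cannot prove protein output.

4. Also split draws from several animals between immediate and 4-hour-delayed processing, blocking each at 2, 4 or 8 hours. Favour conditions that raise staining without raising background.

Why would a late block lose signal when macaque mRNA stays high? The cause isn't known. It may miss an early burst of secretion, as the model allows, but bulk mRNA cannot show that this is what happens.

Use prompt processing and the 2-hour block by default, and accept a low baseline only if it persists in fresh cells at the best block time.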